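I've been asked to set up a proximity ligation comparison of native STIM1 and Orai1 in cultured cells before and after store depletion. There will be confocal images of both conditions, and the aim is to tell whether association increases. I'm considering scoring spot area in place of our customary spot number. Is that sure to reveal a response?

No, it isn't. My reason for considering it is sound: depletion can enlarge the spots while their number shows no detectable increase, so counting alone could give me a false negative. But number can also rise about threefold. Labs disagree, nobody knows why, and I can't assume that area will win with my antibodies and timing.

I need a trial run, preferably three independent ones, each with resting, stimulated and single-antibody samples handled together. Amplification must last equally long for all, and the images must stay unsaturated. From the same files I can get number, intensity and mean area, dividing each cell's total spot area by its spot number. The extra measurements cost me only analysis time.

Then I'll ask which one distinguishes stimulated from resting cells most consistently. If all three fail, I'll examine the stimulus, antibodies and saturation before believing that association is unchanged. Otherwise I'll name the best performer as primary, settling any tie before the main experiment, and report the other two beside it.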